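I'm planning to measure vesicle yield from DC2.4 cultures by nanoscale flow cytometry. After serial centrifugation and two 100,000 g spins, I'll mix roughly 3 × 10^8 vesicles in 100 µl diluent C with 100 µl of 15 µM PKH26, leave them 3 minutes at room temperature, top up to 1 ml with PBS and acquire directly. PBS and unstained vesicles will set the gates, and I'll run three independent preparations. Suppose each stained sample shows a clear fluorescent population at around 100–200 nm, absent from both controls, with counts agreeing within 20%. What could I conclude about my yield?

PKH26 is a lipophilic dye that forms fluorescent aggregates in the size range of small vesicles, especially on meeting salt. Here, 7.5 µM dye is diluted into PBS and acquired without any separation. Neither control contains dye, so neither can reveal these particles, and reproducible aggregation could easily give counts within 20%.

The excess is large enough to matter. Each tube contains 1.5 nmol of dye, about 9 × 10^14 molecules, or three million per vesicle, far more than a vesicle membrane can hold. At roughly a million molecules per aggregate, the surplus could form several hundred million particles, rivalling or exceeding the vesicle input.

No reliable yield could therefore be concluded. The population would probably be a mixture of dye particles and labelled vesicles, possibly dominated by dye. A dye-only sample taken through identical diluent C and PBS steps would expose the problem, although simple subtraction is unsafe because vesicles alter aggregation. Yield is better measured by counting tetraspanin-positive events against antibody-only and detergent controls, alongside particle tracking of unstained material. Keeping PKH26 would require separating the aggregates, for example on a density gradient, and measuring vesicle recovery.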